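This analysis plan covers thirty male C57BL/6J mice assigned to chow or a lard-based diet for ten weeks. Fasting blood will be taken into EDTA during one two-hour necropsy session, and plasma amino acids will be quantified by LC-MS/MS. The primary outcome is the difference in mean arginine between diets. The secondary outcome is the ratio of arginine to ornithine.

Only samples centrifuged immediately after their own draw, with plasma quick-frozen and kept at −80°C, will enter the comparison. Draw-to-freezing times will be logged.

Tubes will not accumulate on ice. Despite clean collection, a two-hour wait can yield arginine under 20 µM and ornithine over 150 µM, probably because arginase remains active. That loss would dwarf a dietary decrease of roughly a quarter.

Individual values will be screened for this pattern before averaging. Because evidence for the artifact is limited, any proposed hold will first be tested against immediate separation using split blood.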